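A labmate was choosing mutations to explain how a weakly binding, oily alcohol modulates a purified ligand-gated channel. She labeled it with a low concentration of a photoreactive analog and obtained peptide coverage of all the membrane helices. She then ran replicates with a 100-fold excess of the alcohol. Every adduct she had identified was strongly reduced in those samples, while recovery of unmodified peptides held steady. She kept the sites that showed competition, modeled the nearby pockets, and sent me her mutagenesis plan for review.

Selecting by competition causes trouble when it discards a site that stays labeled. With a weak, hydrophobic parent, such a site can be real, because the analog may hold on more tightly or the cavity may accommodate both molecules. A persistent adduct would then need other evidence, such as saturable labeling and structural support, before anyone could judge it.

Her data contain no persistent adduct. The alcohol reduced labeling at every identified position, so her filter threw nothing away, and there is no excluded candidate for further experiments to rescue. Steady peptide recovery also argues against sample loss as the explanation. The usual reading is right: these are protected sites, detected at low probe concentration, and they are sound choices for mutagenesis.

I told her to proceed with the plan as written. She should substitute the residues lining each modeled pocket, confirm that each mutant channel still functions without alcohol, and compare its alcohol response with that of the wild type. Those measurements will show which of the pockets contribute to modulation.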